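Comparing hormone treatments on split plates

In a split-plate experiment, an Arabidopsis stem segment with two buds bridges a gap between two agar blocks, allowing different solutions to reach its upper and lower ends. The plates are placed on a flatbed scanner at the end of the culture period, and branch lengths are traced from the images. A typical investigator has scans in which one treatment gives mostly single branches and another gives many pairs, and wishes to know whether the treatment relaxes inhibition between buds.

Scan the plates every day, and accept paired branches as evidence of relaxed inhibition only if they elongated simultaneously. If only final scans exist, run the experiment again as a time course.

The customary score, the relative growth index, divides the longer branch's length by the total for both. It retains no information about order. When a dominant branch ceases growth and the inhibited bud subsequently grows out, the score can slide from nearly 1 to nearly 0.5, which is most of its range.

To distinguish these histories, give each segment a graph with one bud's length on each axis and connect the daily points. Concurrent growth traces a diagonal, sustained dominance hugs an axis, and successive growth makes an elbow from an axis toward the diagonal. Tabulate the three shapes by treatment. For elbowed paths, graph the index against time and look for a peak followed by a decline. Its value before the leader stops is informative, although unvalidated as a correction.

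How often hormone treatments produce this behavior is unknown. Where elbows are absent, final scores remain useful.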